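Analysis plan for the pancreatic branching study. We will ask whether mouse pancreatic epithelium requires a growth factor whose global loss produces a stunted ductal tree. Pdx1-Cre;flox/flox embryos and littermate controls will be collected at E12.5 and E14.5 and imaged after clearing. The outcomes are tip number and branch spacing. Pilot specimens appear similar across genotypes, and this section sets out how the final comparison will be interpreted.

Conventionally, normal morphology with an early driver is read as dispensability, but incomplete deletion can produce the same picture. We will therefore quantify floxed-exon loss in sorted epithelium at both stages and repeat with Ptf1a-Cre, including Cre-only controls. Even a later driver can expose a missed defect. Because published experience is inconsistent, readers should judge each driver by the deletion we measure. We will use "dispensable" only after timely, near-complete loss, preferably with both drivers agreeing. Otherwise, we will report no detected defect for that genotype and those stages, leaving the epithelial requirement unresolved.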